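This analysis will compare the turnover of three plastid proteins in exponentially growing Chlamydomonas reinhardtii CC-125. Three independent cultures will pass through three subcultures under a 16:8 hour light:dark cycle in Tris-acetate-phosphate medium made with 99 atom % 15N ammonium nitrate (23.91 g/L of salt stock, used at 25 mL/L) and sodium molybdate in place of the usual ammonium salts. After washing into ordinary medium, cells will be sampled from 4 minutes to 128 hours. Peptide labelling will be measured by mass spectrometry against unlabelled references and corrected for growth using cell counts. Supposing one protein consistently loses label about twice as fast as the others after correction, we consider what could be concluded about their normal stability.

The label enters at about 0.60 g/L ammonium nitrate, supplying roughly 7.3 mM ammonium, essentially the usual amount. CC-125 cannot assimilate nitrate, which simply remains in the medium, and sodium molybdate supplies the same trace nutrient. Heavy nitrogen has very small kinetic effects. Stress sufficient to alter one protein's turnover twofold is therefore unlikely, especially as the chase occurs in ordinary medium. Three subcultures leave little original nitrogen.

After washing, label is diluted by growth or released by degradation, and some released nitrogen is reused. This recycling can lengthen apparent half-lives, but the proteins draw on shared amino acid pools, so it should not invent a difference.

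The growth correction deserves a look because cells grow by day and divide mainly at night, so counts track protein best over whole days. Any error shifts all three rates equally, which can alter their ratio but not their order. Sampling across five days largely averages out the cycle, provided the cultures remain exponential.

The reasonable conclusion is that this protein is normally less stable, with roughly half the half-life of the others under these growth conditions, assuming steady abundance from day to day. The labelling medium gives no reason to discount that result.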